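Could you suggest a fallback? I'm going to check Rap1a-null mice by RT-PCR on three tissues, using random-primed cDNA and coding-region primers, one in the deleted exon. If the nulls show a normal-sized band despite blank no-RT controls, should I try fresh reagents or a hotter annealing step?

First consider that your readout is a single position, and any sources sharing a position merge. In hearing research, a scalp response at 40 Hz can look enlarged, possibly because another response has a harmonic at exactly that frequency.

Your second source is known. Mice carry two Rap1a retrocopies, spliced messages reinserted as DNA, which escape the deletion. Their RNA can supply both primer sites while leaving no-RT controls blank, so a real null appears to express the gene. Fresh reagents won't change that, and heat can't reject a perfect primer match.

Instead, find the copies by searching the genome with the spliced mRNA. Pick a restriction site unique to the parental amplicon, and digest products from both genotypes beside pure parental product, which must cut completely. True nulls should show only the uncut band.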